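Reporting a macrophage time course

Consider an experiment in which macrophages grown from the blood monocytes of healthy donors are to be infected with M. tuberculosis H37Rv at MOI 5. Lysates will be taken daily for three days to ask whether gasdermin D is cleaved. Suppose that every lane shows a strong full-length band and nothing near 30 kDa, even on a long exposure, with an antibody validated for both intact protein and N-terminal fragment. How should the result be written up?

The straightforward reading is correct: there is no detectable cleavage. This is the expected result for primary human monocyte-derived macrophages over three days of M. tuberculosis infection.

Band assignment becomes a problem when there are fragments to choose between. The THP-1 cell line, infected with mycobacteria, yields two GSDMD bands at 30–32 kDa, of which only the upper corresponds to the pore-forming fragment. Such blots require an LPS plus nigericin lane on the same gel, with the nonmatching band recorded separately as unassigned. In the present example, that region is empty. Nothing needs assigning, and the THP-1 pattern gives no reason to think a doublet has been missed.

Present the blot so that both the full-length protein and the 30 kDa region are visible, together with the loading control. Give the antibody, MOI and sampling times in the legend. Do not turn background in an empty box into a cleavage percentage. Write that GSDMD cleavage was not detected in these macrophages during the three days of infection.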